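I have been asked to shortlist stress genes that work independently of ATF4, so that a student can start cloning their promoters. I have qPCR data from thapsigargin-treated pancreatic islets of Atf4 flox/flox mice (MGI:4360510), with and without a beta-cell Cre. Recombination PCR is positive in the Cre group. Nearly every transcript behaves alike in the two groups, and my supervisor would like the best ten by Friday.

A quick shortlist could label real ATF4 targets as independent. This allele is reportedly null without Cre, its cassette having disrupted the first splice donor, so my controls probably lack ATF4 too. That rests on one colony, so I'll check ours. I'll sequence the insertion junctions and blot thapsigargin-treated islets from Cre-negative homozygotes and wild-type littermates. After background and loading correction, I'll divide homozygote ATF4 by wild-type ATF4. If the ratio is near zero, these data cannot establish independence, and the cloning must wait for a comparison with ATF4-expressing controls.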